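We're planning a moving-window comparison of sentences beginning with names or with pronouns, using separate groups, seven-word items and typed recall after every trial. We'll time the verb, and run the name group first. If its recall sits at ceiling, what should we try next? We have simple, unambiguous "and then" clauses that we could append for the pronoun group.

Best answer: Most people would ask whether the additions create parsing trouble, but simple, unambiguous clauses shouldn't.

I'd focus on the fact that the overall size of the task would change along with your condition. People may settle on a quicker rhythm when they see a longer stretch ahead, which would affect even the earliest steps. The masks offer such a view, although that explanation remains a guess.

Your pronoun group would have the longer stretch, so its verbs would probably be faster, and you would credit the pronouns.

Extending sentences in this paradigm can trim about 25% from reading times on untouched words, including those before the extension. Recall gets harder, yet readers speed up, so no region is a safe baseline across lengths.

If you hit ceiling, append the same clauses in both conditions and start both afresh with random assignment. Keep trial numbers and probe types equal, and exclude the short-sentence group from the contrast. Cheaper still, pilot recall now and fix one length before either main group runs.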